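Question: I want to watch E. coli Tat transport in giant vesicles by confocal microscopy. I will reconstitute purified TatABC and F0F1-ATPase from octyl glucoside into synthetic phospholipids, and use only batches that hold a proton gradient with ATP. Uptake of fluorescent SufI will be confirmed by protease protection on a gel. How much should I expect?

Best answer: Leaky vesicles would be most people's fear, but your gradient test covers that.

Notice instead that your membrane contains only what you chose to put there. Components often borrow contacts from their natural setting and underperform outside it. A mutant of the gene activator EWS/FLI can look almost dead on an isolated DNA repeat yet work on the full promoter, possibly with help from adjacent factors.

Tat's helper is the glycolipid MPIase, which appears to recruit precursors. Ordinary proteoliposomes transport essentially nothing unless it is added, even when made from active membrane extracts. I suspect your giant vesicles will stay dark too, making good protein look faulty.

Before enlarging them, fuse your proteoliposomes with MPIase/diacylglycerol liposomes to give about 5% of each relative to phospholipid. A diacylglycerol-only batch should reveal whether the requirement carries over. Expect modest uptake at best, and include the protected precursor-sized band, because transport can occur without signal cleavage.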